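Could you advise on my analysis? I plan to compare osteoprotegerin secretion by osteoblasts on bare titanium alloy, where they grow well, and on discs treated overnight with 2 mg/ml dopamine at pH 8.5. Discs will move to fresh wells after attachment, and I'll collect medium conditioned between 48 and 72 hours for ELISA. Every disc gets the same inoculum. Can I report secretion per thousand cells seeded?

Cells that miss the disc would normally be the worry, but your transfer leaves them behind. I would look at the denominator, which is fixed days before the measurement. Whenever a treatment stays in contact with a growing population, equal starting numbers can become unequal, and a difference in numbers then passes for a difference in what each cell does.

Your ELISA adds up the output of whichever cells are present on day three. If coated discs carry fewer, you would report suppressed secretion even with every osteoblast secreting normally.

That direction is plausible. A substantial layer of plain polydopamine can lower viability signal on titanium alloy, and on culture plastic it can catch more cells at first and then slow their division. Metabolic signal leads the bare control for about 12 hours, then trails it over 24–72 hours, with activity per cell unchanged. Nobody knows why, although it takes contact and the free material doesn't do it. Findings differ between labs, so check it in your osteoblasts.

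Measure DNA on parallel discs at 8, 24, 48 and 72 hours, with a CCK-8 reading and cell-free blanks each time. A late drop in total signal with steady signal per cell would indicate fewer cells, and EdU labelling would test for slower division. Then divide secretion by each surface's average cell number across the collection window.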